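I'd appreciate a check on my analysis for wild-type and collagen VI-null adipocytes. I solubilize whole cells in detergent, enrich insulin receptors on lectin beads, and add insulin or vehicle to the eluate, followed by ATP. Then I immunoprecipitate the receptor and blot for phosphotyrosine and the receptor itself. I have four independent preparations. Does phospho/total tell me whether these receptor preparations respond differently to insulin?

Yes, it does. That ratio can mislead when ligand is applied to intact cells, where matrix loss may change the fraction of receptors exposed at the surface. You add insulin after solubilization, so receptors from the surface and the interior are equally accessible.

Using exposures within the linear range, divide phosphotyrosine by precipitated receptor in each lane and subtract the matching vehicle value. Compare genotypes across your four preparations, keeping samples processed together paired. Report the individual values and the difference with its confidence interval as insulin-stimulated phosphorylation of solubilized receptor.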